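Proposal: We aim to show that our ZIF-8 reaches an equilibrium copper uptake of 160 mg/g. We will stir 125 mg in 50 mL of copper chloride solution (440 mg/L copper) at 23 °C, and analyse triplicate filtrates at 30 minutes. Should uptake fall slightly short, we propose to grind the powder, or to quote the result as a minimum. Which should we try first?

Review: Both fallbacks suppose that a brief test simply hasn't finished, although the material may itself be changing in the bath. When a sorbent is converted during use, waiting longer can undo part of the initial capture. Your framework may already be starting to release copper at 30 minutes. Grinding might only improve a passing peak, and "at least 150 mg/g" could describe a solid that ultimately keeps about 115.

Copper uptake on ZIF-8 can crest and then decline, with the plateau about 20–25% beneath the half-hour result. Neither close triplicates nor surplus powder excludes this. It probably reflects weak binding combined with loss of the framework, and published experience is mixed, so your next experiment should establish whether it happens here.

Keep the dose unchanged and sample at 5, 10, 20 and 30 minutes, every 15 minutes to 90, and at 2, 6 and 24 hours. Separate the solid at once. Treat a rise in dissolved copper beyond replicate scatter as release, and examine the recovered powder by diffraction. Judge the 160 mg/g target against the steady late values, and label the 30-minute result with its contact time.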